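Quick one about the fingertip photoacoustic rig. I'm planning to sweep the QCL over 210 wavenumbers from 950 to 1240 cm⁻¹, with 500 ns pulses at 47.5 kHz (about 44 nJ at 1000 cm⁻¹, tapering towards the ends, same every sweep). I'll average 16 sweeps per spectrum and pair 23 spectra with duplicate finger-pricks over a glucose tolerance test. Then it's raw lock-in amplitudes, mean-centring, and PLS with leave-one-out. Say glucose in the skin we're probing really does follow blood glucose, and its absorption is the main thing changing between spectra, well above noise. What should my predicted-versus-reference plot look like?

The lock-in amplitude responds to absorbed pulse energy converted to heat, scaled by acoustic coupling and cell response. Raw spectra therefore carry the laser's tapered power profile. Because that profile repeats in every sweep, it simply applies a fixed weight to each wavenumber. Mean-centring removes the constant background, the glucose variation remains approximately linear, and PLS absorbs the weighting. The weak ends contribute less, while the main glucose bands near 1035 and 1080 cm⁻¹ should be adequately illuminated.

Hydration, sweat or contact drift could mimic or mask glucose, and leave-one-out would be forgiving of such drift because adjacent spectra resemble each other. Without any glucose signal, predictions would either cluster around the mean or follow the diagonal spuriously through that time correlation. However, drift would need to rival the glucose variation, which the stated premise excludes.

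Under these assumptions, the 23 points should lie close to the identity line, with a slope near or slightly below one, probably using only one or a few latent variables. Scatter should reflect finger-prick error, roughly 5 to 10 mg/dL, plus modest spectral noise. Any small skin-to-blood lag would open a narrow loop, reading low on the rise and high on the fall. Power normalisation is unnecessary for this result.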